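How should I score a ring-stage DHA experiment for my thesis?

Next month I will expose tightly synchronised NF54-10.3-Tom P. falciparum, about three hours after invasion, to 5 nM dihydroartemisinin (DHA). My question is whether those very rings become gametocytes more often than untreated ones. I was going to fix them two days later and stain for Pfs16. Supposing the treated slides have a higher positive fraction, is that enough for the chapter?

It would show increased marker positivity, with conversion still unconfirmed. In your line and at that age, a subcurative DHA pulse raises the Pfs16-positive fraction in the same cycle, yet Giemsa counts and gametocyte reporters stay approximately level. The gap is large enough to change your chapter's conclusion.

Its cause is unknown. The drug might turn on some gametocyte genes without further development, for example, but the assays also differ in timing, inhibitor, detection and denominator.

I would organise the week around a gametocyte count.

On Monday, day 0, divide the rings between DHA and no-drug flasks. Treat for three hours at your 5 nM, which most parasites survive, and wash both sets.

On Tuesday, measure total parasitaemia in each flask before any schizonts burst. Start 50 mM N-acetylglucosamine and include it in every later feed to block asexual multiplication.

If you still want antibody slides, keep a separate aliquot without N-acetylglucosamine. Give it the egress inhibitor ML10 at 80 nM from 30–35 hours after invasion, and smear at 48–53 hours.

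On Friday, day 4, count gametocytes per red cell on Giemsa smears. Percentage conversion is 100 × Friday's gametocytaemia / Tuesday's parasitaemia. Show the gametocytaemia as well, since losing parasites from the denominator can lift the percentage without adding any gametocytes.

This count is workable, though it has not been proven more accurate. Artemisinins can kill young gametocytes before Friday. If you have a suitable transgenic line, an early reporter such as gexp02, read 30–40 hours after invasion, helps distinguish conversion from subsequent death.

Keep your claim to the exposed generation, because conversion in its offspring can change independently and needs its own measurement. For this chapter, make Friday's count the conversion result and present the staining separately as marker positivity.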